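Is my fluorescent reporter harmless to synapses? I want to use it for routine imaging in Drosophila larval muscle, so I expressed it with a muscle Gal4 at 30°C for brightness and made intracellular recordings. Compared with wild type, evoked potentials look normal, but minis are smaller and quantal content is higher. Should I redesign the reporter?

First record co-reared heterozygous driver-only larvae. At 30°C, the driver itself can cut mini amplitude by roughly a third and boost quantal content by half. Evidence is limited, so check your stock against wild type.

Then compare reporter with driver-only for mini size and quantal content (mean evoked divided by mean mini amplitude). Don't also demand a difference from wild type, since a reporter that blocks compensation could match its quantal content. Retest any release defect at 25°C, confirming expression, because heat plus impaired receptors can make compensation fail.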